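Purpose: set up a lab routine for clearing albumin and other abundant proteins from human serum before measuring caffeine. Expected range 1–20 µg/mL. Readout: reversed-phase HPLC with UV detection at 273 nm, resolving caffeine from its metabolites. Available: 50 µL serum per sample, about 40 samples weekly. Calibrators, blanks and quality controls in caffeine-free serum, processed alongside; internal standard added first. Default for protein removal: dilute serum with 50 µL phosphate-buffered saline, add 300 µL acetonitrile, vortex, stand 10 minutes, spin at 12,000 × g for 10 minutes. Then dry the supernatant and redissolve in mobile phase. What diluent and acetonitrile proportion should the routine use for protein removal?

Your default puts 300 µL of acetonitrile into 400 µL total, which is 75% by volume, or three parts to one of diluted serum. Albumin and most other serum proteins precipitate well by about two parts to one, so you have some margin. Caffeine is only weakly protein-bound and stays soluble in this mixture, so little should follow the protein into the pellet.

The diluent could matter if its salt split the acetonitrile and water into layers. However, phosphate-buffered saline has about the same ionic strength as serum, so the mixture is essentially no saltier than a three-to-one precipitation of neat serum, which stays as one liquid phase at room temperature. The saline adds only about half a milligram of salt. Whatever precipitates leaves with the pellet, and the rest should redissolve in a mostly aqueous mobile phase and elute well before caffeine. Caffeine is uncharged at this pH and across the usual mobile phase range, so residual phosphate should not shift its retention.

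Injecting 75% acetonitrile could distort the peak, but your drying step removes that problem and reverses the dilution. At 1 µg/mL, a sample contains 50 ng of caffeine. If you redissolved it in 100 µL and injected 20 µL, for example, you would load about 10 ng before losses, which should be comfortably measurable at 273 nm.

That leaves the question of whether samples and calibrators lose caffeine differently. Both are in serum and go through the same precipitation and drying, while the internal standard, added first, corrects for variable transfer and final volume. Real samples also contain metabolites such as paraxanthine that the calibrator serum may lack, but your separation resolves those. None of these points gives a reason to change the method.

Keep your default of 50 µL serum, 50 µL phosphate-buffered saline and 300 µL acetonitrile, giving 75% acetonitrile, and process it as written.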